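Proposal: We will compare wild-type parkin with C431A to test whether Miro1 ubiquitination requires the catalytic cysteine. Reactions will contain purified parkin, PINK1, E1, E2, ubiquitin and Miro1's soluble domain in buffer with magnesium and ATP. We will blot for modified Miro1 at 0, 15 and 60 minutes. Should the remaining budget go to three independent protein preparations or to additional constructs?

Review: Replication is worthwhile only if this lone mutant can be interpreted. A change aimed at one function may disable a second, whose contribution is then misassigned. Restoring a sugar to HIV's coat to block one class of antibodies, for instance, also blocks a neighbouring class and inflates the first one's apparent share.

For that error to arise, the second function must contribute to the readout. In cells it can, because mutating parkin's catalytic cysteine may also relieve transcriptional repression, making extra synthesis resemble lost degradation. These reactions, however, contain no genes, polymerase or ribosomes. All the Miro1 comes from a pipette, and the signal is ubiquitin attachment itself.

Spend the money on the three preparations. Run equal amounts of wild type and C431A side by side, and compare the modified fraction over time as proposed.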